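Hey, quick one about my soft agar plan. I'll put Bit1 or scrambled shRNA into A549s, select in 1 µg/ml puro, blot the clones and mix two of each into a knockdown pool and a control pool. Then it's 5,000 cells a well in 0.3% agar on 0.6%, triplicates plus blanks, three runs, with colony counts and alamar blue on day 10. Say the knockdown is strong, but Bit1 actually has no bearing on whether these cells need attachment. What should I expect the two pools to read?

The main thing that could separate your pools is which clones you happen to pick. A549 clones vary in growth, and averaging two only cuts that scatter by about 30%. If cells double roughly every two days in agar, ten days allows five doublings, so a 10% difference in growth rate gives about 1.4 times as many cells. Alamar blue would register that, while counts would move less unless many colonies sat near your size cutoff. A threefold gap in cell mass would need a rate difference of about 30%. That is possible with an odd clone, but less likely among healthy ones that expanded on similar schedules, and it has no reason to favour the knockdown. Since all three runs reuse the same clones, an attached growth curve is a useful check on any gap.

Dye exhaustion could also flatten the readings. If roughly 10 to 30% of your 5,000 cells form colonies of 30 to 50 cells, you will have about 15,000 to 75,000 cells per well. That is generally manageable over a few hours, although an overnight incubation in small wells could saturate. Your counts would be unaffected.

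Expect the two pools to read about the same. A549 cells already grow without attachment, so both should give plenty of colonies, plausibly hundreds per well or more, and similar alamar blue signals well above the blanks. A modest clonal offset in either direction would not be surprising, but strong knockdown should produce no systematic gain or loss.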